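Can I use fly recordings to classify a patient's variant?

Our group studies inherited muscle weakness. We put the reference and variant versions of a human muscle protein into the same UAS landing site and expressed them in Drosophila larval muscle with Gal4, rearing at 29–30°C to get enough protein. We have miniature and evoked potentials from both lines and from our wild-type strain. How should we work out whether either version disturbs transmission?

Best answer: You first need larvae carrying the driver alone. With warm rearing, a muscle driver can make minis about a third smaller, while the nerve compensates by releasing about half again as many quanta. Against wild type, a harmless protein would get the blame for both changes. A variant that blocks compensation could show wild-type quantal content and look like the healthier version. Insisting on a difference from both driver and wild type would miss it too.

1. Grow both expressing genotypes, heterozygous driver controls, both undriven UAS lines and wild type together. Use 25°C if you get enough protein.
2. Calculate each junction's quantal content as mean EPSP divided by mean mEPSP.
3. Establish how far the driver departs from wild type.
4. Test each protein against the driver, then compare variant with reference at similar expression levels. Check the undriven lines against wild type for leak or insertion effects.
5. Let m be quantal size and q be quantal content, each relative to the driver. If m were 0.8, full compensation would need q near 1/0.8, or 1.25, leaving the EPSP unchanged. A q between 1 and 1.25 would be partial, and 1 or less would mean no extra compensation.
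6. If minis match the driver but quantal content slides toward wild type, consider lost compensation as well as lower baseline release.
7. Retest warm-reared defects at 25°C and measure protein again, since Gal4 weakens on cooling. Heat combined with receptor impairment can break compensation without any specific action of your variant on homeostasis.
8. Before claiming a homeostatic defect, confirm that a similar receptor impairment is compensated in your conditions, and check for reduced input resistance and bouton number.

The evidence covers only a couple of drivers in one laboratory, so let your own controls set the offset and the usable temperature.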